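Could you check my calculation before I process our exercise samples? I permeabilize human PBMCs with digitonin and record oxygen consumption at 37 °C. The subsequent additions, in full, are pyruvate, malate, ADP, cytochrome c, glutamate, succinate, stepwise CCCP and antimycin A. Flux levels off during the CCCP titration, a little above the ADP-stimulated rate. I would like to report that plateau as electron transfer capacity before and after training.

Yes, use that plateau. The final uncoupled rate in permeabilized PBMCs becomes doubtful when 0.5 mM octanoylcarnitine is added on top of NADH-linked substrates and succinate, because it can pull the flux down. Your additions include no acylcarnitine, so the ordinary calculation applies and you need no extra chamber.

For each run, mark the highest stable flux in the CCCP titration, confirming that the next step gave no further rise. Subtract the oxygen consumption remaining after antimycin A, then normalize to the cell count. Report the result as electron transfer capacity, E, supported by pyruvate, malate, glutamate and succinate.

Apply the same correction to the ADP-stimulated rate after succinate to obtain P. A small gap between E and P is normal in PBMCs, so your modest rise is no cause for concern. If an individual run gives E clearly below P, inspect it for drift or incorrect CCCP dosing.

Keep the substrates identical at both visits, titrate the uncoupler afresh for every sample, and analyze the change in E within each participant.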